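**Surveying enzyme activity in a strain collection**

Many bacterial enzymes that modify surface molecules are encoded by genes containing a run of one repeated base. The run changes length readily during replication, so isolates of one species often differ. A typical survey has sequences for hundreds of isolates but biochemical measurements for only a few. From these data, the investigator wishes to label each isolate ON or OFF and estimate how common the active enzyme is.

A coding repeat determines both the reading frame and part of the protein. Scoring every in-frame length as ON overlooks the second role. A three-base change adds or removes an amino acid, and even one more glycine in an existing glycine run can abolish detectable activity. The resulting overcount may be as large as the share of isolates with untested in-frame lengths.

Tabulate frame and function separately, and work through the following steps.

1. Take a length with demonstrated activity as the reference, and subtract it from each observed length.
2. Where the difference is zero and the gene otherwise matches, predict ON. Other lengths already proven active in this gene also qualify.
3. Where the difference is not a multiple of three, predict OFF, unless the shift comes late enough to leave a functional protein.
4. Label every remaining length "in frame, function unresolved". This is the essential step. Such isolates stay outside the ON count and are missing values in binary data.
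5. With A isolates ON and U unresolved among N, report a predicted active fraction between A/N and (A + U)/N.
6. Assay several independent isolates of each unresolved length with active and frameshifted controls, remeasuring the repeat in the assayed cultures. Assign ON for consistently present product and OFF for consistently undetectable product.

A negative assay is informative only if the acceptor molecule is present, because its expression may switch independently. Examine protein acceptors after denaturation or by mass spectrometry, as adjacent sugars can conceal antibody targets on intact cells. When isolates sharing an allele behave differently, inspect other genes in the pathway.

This caution rests on one enzyme, whose sensitivity is unexplained. No particular length should be presumed inactive across genes, and step 6 supplies the answer for the gene at hand. Repeats in promoters have no reading frame and require their own calibration.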